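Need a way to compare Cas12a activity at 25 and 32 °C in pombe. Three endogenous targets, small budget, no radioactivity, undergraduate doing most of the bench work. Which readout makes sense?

I'd use a transformation survival assay. Pombe survives repeated cutting at most internal, unique sites poorly without a donor, so colony loss is a cheap proxy for activity that needs only plating and counting.

- Check in PomBase that each target has essential genes on both sides and no nearby flanking direct repeats. Near a chromosome end, cells can lose the tip and gain a new end by recombination at a repeat further in, so a good guide can look inactive. For such a target, pick another site or use the qPCR below.
- Use one plasmid carrying Cas12a and the crRNA for each target, plus a non-targeting control. Transform equal amounts, about 0.5 to 1 µg, into the same batch of cells.
- Split each transformation straight after heat shock, so both temperatures share the same transformation efficiency. Do any recovery at the assigned temperature.
- Plate two dilutions on selection, aiming for 100 to 300 control colonies. Count at matched control colony size, roughly four days at 32 °C and six or seven at 25 °C, scoring tiny colonies separately.
- Divide each guide's count by the non-targeting count at the same temperature. Repeat on three separate days and compare the paired log ratios.

Pilot one guide first, because the main risk is saturation. If both temperatures kill 99%, you can't rank them, and you'll need weaker expression or a timed induction. Have the student sequence about eight survivors per condition too, to distinguish edited cells from those that escaped cutting.

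If you already have inducible Cas12a and a qPCR machine, loss of an amplicon spanning each site is the more direct measure of cutting. Normalise to an uncut locus and uninduced cells over a time course. It struggles below about 20% cutting, and you'll want a western because induction also changes with temperature.

If what you really care about is editing efficiency, co-transform a donor that destroys the PAM and adds a restriction site, then PCR and digest 24 to 48 colonies per condition. That will reveal large differences. I'd skip T7E1 and bulk Sanger deconvolution, since they miss cells that died or repaired perfectly.

All of these report performance in cells, including expression and repair. To claim the enzyme itself is temperature sensitive, digest PCR products with purified Cas12a at both temperatures.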